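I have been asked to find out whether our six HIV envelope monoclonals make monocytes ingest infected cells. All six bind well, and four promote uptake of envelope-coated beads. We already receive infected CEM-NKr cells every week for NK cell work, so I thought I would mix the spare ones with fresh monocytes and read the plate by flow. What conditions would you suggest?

Change the target first, to primary CD4+ T cells. CEM-NKr can leave good antibodies looking inert, most likely because a monocyte cannot wrap around so large a cell. Neither NK killing nor bead uptake tests that ability.

Use negatively selected cells, given 48 hours of phytohemagglutinin and harvested three to four days after infection. It is enough for 10–40% of viable cells to express p24.

Opsonize 30,000 per well with 0.05–1 µg/mL antibody for 30 minutes at 37°C, alongside irrelevant isotype and no-antibody controls. Follow with 90,000 dye-labeled monocytes for three hours. After washing, stain surface CD3, then fix and permeabilize for p24 staining.

Let the no-antibody well define the p24 gate. Your answer is the percentage of p24-positive monocytes with each monoclonal, less the percentage with its isotype control. Those monocytes should be free of surface CD3, or you may be counting stuck targets.

Reports on the line are mixed, so put your spare cells beside the primary ones in a dose and timing pilot before believing a negative from them.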